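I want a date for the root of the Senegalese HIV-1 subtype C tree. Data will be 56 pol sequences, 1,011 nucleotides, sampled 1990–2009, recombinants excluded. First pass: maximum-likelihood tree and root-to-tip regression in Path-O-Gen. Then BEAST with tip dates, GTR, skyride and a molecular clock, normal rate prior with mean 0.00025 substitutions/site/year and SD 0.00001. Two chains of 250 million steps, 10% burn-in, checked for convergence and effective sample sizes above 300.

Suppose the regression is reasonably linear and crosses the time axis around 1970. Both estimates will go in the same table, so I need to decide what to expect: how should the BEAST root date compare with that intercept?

Expect the BEAST root to be far older than 1970, probably by a century or more. The regression takes its rate from the sequences, but could the prior dictate BEAST's? Here it will: its SD is only 4% of its mean, and 0.00025 is well below typical pol rates of roughly 0.001–0.0025 substitutions/site/year. Nineteen years of sampling is unlikely to overcome that constraint. The same divergence at a rate four to ten times slower stretches about 30 years of root depth to roughly 120–300. Good convergence won't reveal the error. Before tabulating, check for a dropped decimal place, rerun with a broad prior, and compare the posterior rate with the regression slope.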